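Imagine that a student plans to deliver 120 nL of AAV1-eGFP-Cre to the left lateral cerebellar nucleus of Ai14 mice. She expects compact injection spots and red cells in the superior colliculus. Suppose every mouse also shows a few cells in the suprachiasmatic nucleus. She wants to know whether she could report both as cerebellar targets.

Report the established collicular target, and leave the suprachiasmatic cells unresolved.

1. Why aren't compact spots in every mouse enough? Such injections still tend to infect some parabrachial neurons, potentially every time. Very little Cre activates the reporter, and the suprachiasmatic nucleus receives parabrachial input.

2. Where should she look? She should inspect the entire left parabrachial nucleus and its targets, remembering that cerebellar input can also label parabrachial cells.

3. When can she claim the new pathway? She should claim it only after independent confirmation, such as retrograde tracing of each step.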